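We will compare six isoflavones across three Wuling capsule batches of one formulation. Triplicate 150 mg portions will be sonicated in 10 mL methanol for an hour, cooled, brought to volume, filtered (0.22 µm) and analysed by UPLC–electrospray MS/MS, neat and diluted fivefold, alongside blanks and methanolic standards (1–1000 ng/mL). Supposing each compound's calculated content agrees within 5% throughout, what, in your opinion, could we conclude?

Because the standards are in clean methanol, the first question is whether co-extracted material alters ionisation in the samples. The fivefold dilution tests this. Suppression or enhancement generally weakens as the matrix is diluted, so a substantial effect would make the neat and dilution-corrected results disagree. Agreement within 5% leaves little room for one.

Losses during sonication or filtration would escape that check, but to conceal a real batch difference they would have to vary between batches by just enough to cancel it. That is implausible for one formulation processed identically, with agreeing triplicates. Isoflavones are also reasonably stable under these conditions, and methanol keeps adsorption to filters low. Any shared proportional loss would lower all the contents together and leave the comparison intact.

I would conclude that the three batches have consistent contents of all six isoflavones, to within about 5%, and that methanolic calibration is adequate for this comparison. Report each as methanol-extractable content per gram of capsule powder, with its batch mean and standard deviation.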